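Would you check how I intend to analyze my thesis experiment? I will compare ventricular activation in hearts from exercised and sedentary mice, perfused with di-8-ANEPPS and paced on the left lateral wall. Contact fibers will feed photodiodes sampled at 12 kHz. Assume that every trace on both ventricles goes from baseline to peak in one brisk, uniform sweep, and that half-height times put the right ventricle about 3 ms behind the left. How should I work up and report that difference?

Go ahead with your half-height analysis.

A small right ventricular delay needs extra care when the upstrokes there have two phases, a quick rise followed by a slow climb. The climb adds amplitude and moves the halfway crossing later. Your traces, as you describe them, reach the peak in one uniform sweep. You are also using a fast dye and fast sampling, so that shape is not the result of a sluggish indicator or long frames merging two phases. For such signals, half-amplitude timing matches electrodes on average as well as derivative timing does.

Here is the workup.

1. Keep temperature, pacing rate, stimulus position and fiber placement consistent among hearts. Select a run of steadily captured beats from each.

2. Orient the signals so that depolarization is upward. For each beat and channel, measure the baseline just before the upstroke and the value at the peak.

3. Set the threshold at baseline + 0.5 × (peak − baseline). Find the crossing time relative to the stimulus, interpolating between neighboring samples.

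4. Average over beats at each site and draw the activation map.

5. For each heart, subtract the mean left ventricular time from the mean right ventricular time, using the same anatomical regions throughout.

6. Compare these differences between exercised and sedentary animals, with the heart as the unit of analysis. Give the group difference and its confidence interval.

In the methods, state the dye, sampling rate, pacing site and timing criterion. Include a representative upstroke from each ventricle so that readers can see what was timed.

The right ventricle can truly activate late, and a wave started on the left needs time to reach it. With the traces you describe, report the 3 ms as later right ventricular activation during left ventricular pacing.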